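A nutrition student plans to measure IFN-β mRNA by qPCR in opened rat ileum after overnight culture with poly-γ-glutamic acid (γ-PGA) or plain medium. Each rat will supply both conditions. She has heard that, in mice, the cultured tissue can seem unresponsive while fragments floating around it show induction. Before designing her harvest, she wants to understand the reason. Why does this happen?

Most likely, the cells that respond are housed in the villi and go wherever the villi go. Breaking off might also help, by letting γ-PGA reach the villus core. The pattern itself is clear in BALB/c distal ileum: after 18 hours, IFN-β mRNA is up in shed villi, without a clear increase in the remaining wall or Peyer's patches.

The harvest follows from that pattern. A well starts with one piece of tissue and can finish with two fractions, one of which forceps leave behind. Since qPCR reports only on what is lysed, induction confined to the loose fraction vanishes from the data. In rats, this is something to anticipate and check as follows.

1. Cut 1-cm distal pieces and pair treated with control within each rat, matching for the presence of a patch. In mice, villi from patch-bearing pieces respond more strongly.
2. Prepare pairs for about 4 hours and for the overnight endpoint.
3. Try recovering villi by gently washing each piece and its well with cold PBS, pooling the washes with the medium, and centrifuging at 500 × g for 5 minutes at 4 °C. Verify by microscopy that villi sediment.
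4. Lyse the pellet at once, and homogenize the piece separately. The piece deserves its own assay, since the leading fraction can change: early in murine norovirus infection, patches respond more than villi.
5. Compare pellet RNA yield and integrity between conditions, in case treatment changes shedding or survival.
6. For each time, fraction and patch type, calculate ΔCq = Cq(IFN-β) − Cq(reference), then fold change = 2^−(treated ΔCq − control ΔCq).

The student should extract both fractions, and move to tissue alone only for a time point at which it shows the response as well as the shed material does.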